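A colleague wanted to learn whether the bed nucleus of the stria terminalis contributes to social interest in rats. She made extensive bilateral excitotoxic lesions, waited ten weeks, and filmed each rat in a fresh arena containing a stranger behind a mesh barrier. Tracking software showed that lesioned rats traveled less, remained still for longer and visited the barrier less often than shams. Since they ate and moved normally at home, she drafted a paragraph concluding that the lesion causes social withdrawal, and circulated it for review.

The conclusion has to wait for EEG recorded during the encounter. This nucleus is mostly GABAergic and supplies feedback inhibition to the posterior basolateral amygdala, which can drive severe seizures. In mice, chronic loss of those inhibitory cells can produce epilepsy within a month or two, and a change of surroundings appears to set off attacks. An animal that is seizing or recovering will neglect a stranger, however healthy it looks at home. The evidence is limited and comes from targeted ablation in male mice, so she needs to check whether it holds in her rats.

1. Have someone unaware of group review the footage, including transfers. Use the modified Racine scale: 1 for facial movements, 2 for head nodding, 3 for unilateral forelimb clonus, 4 for bilateral clonus with rearing, 5 for falling and 6 for death. Search the colony records for unexplained losses.
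2. Fit lesioned and sham rats with frontal and parietal skull screws and a cerebellar reference. After recovery, collect EEG at 1 kHz with synchronized video over several days at home, during transfer and throughout a social test in a new arena. This is the essential step, because subtle seizures escape the camera and home recordings miss events triggered by testing.
3. Set detection thresholds from baseline and sham recordings. Match each still period to its trace, looking for spikes and for the high-amplitude discharges followed by flattening that mark generalized seizures.
4. Give seizure incidence for each group. Calculate the fraction of time at the barrier for the whole session, then again after removing ictal and postictal periods, with EEG recovery marking their end.
5. State that any residual deficit may reflect chronic epilepsy, and that a short negative recording leaves sporadic or deep seizures possible.

For her original question about normal social behavior, acute reversible inhibition or earlier testing would be preferable, although both still need EEG. For now, the paragraph should say that lesions reduced approach and that seizures may have contributed.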